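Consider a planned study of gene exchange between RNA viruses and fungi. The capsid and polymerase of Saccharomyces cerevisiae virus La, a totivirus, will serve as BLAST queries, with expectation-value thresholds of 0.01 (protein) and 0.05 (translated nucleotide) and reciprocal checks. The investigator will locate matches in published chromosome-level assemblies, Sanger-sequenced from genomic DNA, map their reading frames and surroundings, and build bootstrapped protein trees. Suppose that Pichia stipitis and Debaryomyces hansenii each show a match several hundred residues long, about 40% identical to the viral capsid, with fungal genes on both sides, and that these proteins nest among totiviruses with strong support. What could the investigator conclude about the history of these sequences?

The investigator could conclude that these sequences are totivirus-derived capsid genes that entered fungal chromosomes by horizontal transfer.

About 40% identity over several hundred residues is far beyond chance resemblance, so the permissive search thresholds do not weaken these particular matches. Contamination by free virus is not a credible explanation, because the assemblies were made from DNA, totiviruses have no DNA stage, and the matches sit between fungal genes.

The trees supply the direction. Fungal copies nested among totiviruses with strong support are what transfer from virus to host predicts. Had the viruses acquired a fungal gene, the viral proteins should instead nest within a broader family of cellular proteins. Transfer presumably involved reverse transcription, perhaps by a retrotransposon enzyme, followed by integration.

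Whether there was one ancestral insertion or two independent ones depends on further detail. Matching flanking genes and a sister relationship between the copies would favour a single event. Intact reading frames would suggest retained function, although establishing that would need evidence of expression and purifying selection.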